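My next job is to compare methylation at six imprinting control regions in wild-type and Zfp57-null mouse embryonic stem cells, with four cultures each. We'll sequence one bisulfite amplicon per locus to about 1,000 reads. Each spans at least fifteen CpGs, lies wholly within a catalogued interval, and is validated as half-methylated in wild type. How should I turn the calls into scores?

The obvious route is a yes-or-no filter on position, and I'm wary of criteria that some real positives can't meet. Requiring the marker RORγt, for instance, drops genuine Thetis immune cells that barely express it. With genome-wide bisulfite data, catalogue edges can similarly exclude imprinted CpGs and understate loss, unless the intervals are joined or lengthened.

For that to happen, though, there must be measured sites outside the intervals. Every CpG in these amplicons is inside one. The filter has nothing to reject, and moving an edge couldn't change a score.

I'll assign CpGs by the catalogue, calculate 100 × methylated reads / total reads for each, and report the mean per amplicon.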